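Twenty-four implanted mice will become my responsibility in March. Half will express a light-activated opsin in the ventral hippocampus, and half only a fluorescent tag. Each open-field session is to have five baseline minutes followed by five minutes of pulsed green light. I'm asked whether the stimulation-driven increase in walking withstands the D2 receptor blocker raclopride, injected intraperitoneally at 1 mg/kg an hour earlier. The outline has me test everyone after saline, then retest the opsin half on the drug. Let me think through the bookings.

I need forty-eight sessions, because all twenty-four mice must have both injections. Under this dose of raclopride, mice without an opsin walk more during green pulses to the ventral hippocampus. Off the drug they don't, so a flat saline control would reassure me about the wrong condition.

Half of each group will start with raclopride and half with saline, swapping three days later. Light power, onset and previous exposure will match between groups.

My score will be light-on distance per minute minus baseline distance per minute. A barely moving mouse can double its distance in a few steps, so percentages are out. I'll plot the controls' drug and saline scores separately, since pooling could bury their rise.

Within each treatment I'll subtract the control mean from the opsin mean, treating the effects as additive. Comparing those differences tests for weakening, though that alone can't separate pathway blockade from general slowing. A broad confidence interval across zero under raclopride gets written up as unresolved. I'll write "withstands raclopride" only if drugged opsin mice reliably gain more than drugged controls.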